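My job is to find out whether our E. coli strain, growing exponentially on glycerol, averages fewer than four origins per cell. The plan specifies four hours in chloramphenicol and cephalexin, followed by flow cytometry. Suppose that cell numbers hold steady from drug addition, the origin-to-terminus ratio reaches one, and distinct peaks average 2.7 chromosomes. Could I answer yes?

Division during treatment would lower the count misleadingly, but steady cell numbers would dispose of that.

The cells do remain biochemically active long after the moment I care about, and a process that outlasts its intended stop piles up extra product. Here that means extra origins. Chloramphenicol can leave initiation going longer than rifampicin does, probably through continued transcription, and inflate the mean by something like a quarter. Not all labs agree, so anyone needing the actual number should check against rifampicin plus cephalexin.

Could that overturn my answer? Late firing only adds chromosomes. With division blocked and forks finished, the starting mean would be 2.7 or less, and I am asked only whether it is under four. Removing any bias would move it further below that line.

I'll keep the protocol and add no second drug comparison. Given that result, I would answer yes, reporting 2.7 chromosomes per cell after chloramphenicol runout as an upper bound on origins.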